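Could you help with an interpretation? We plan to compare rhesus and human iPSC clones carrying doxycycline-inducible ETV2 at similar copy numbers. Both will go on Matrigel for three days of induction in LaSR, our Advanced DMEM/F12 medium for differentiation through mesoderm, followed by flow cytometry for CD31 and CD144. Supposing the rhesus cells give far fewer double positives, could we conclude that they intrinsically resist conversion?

Your medium was chosen for one route to a cell type, and you are using it for another. When a transcription factor is forced on, its success can still depend on the surroundings, so a limit set by the culture can look like a property of the cells.

Human cells given ETV2 can reach only about 30% purity in LaSR, against over 90% in plain DMEM/F12. Insulin, which LaSR contains, can lower purity by itself, although the full cause is unknown. For rhesus cells this is only a suspicion, but if LaSR hinders them more, you would report resistance in cells that convert readily elsewhere. Your result would show a difference between these clones in that medium.

Base medium can strongly affect ETV2 conversion, though findings differ between labs, so test both species in both media. Seed at 100,000–300,000 cells/cm² to get nearly confluent wells the next day. Give half LaSR and half unsupplemented DMEM/F12, each with 1 µg/mL doxycycline for three days. Accept some cell loss in the plain medium, since you can expand afterward. Then measure purity and yield per input cell, and pursue intrinsic resistance only if the rhesus cells lag in both.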